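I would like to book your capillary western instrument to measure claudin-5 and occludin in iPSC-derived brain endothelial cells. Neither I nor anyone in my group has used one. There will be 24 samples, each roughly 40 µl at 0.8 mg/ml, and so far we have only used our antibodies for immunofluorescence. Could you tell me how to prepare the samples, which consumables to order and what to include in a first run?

Your samples should be ample, and I suggest booking two half-day sessions, one to optimise and one to measure, with a possible third for repeats. The main uncertainty is the antibodies, because success in immunofluorescence does not guarantee recognition of denatured protein. Please try them on an ordinary western if you can, or order alternatives validated for capillary westerns.

Assuming a Jess or Wes system, you will need a 12 to 230 kDa separation module with 25-capillary cartridges, a chemiluminescent detection module for each primary host species, and a total protein module for normalisation. Check that the standard pack with ladder, DTT and fluorescent master mix is included. Allow at least four plates, and confirm compatibility with us before ordering.

Keep the lysates in 10 µl aliquots at −80 °C and send us the buffer recipe, since high salt or detergent can disturb separation. RIPA is usually fine. On the day, dilute with 0.1× sample buffer and mix four parts sample with one part 5× master mix, which makes your highest final concentration 0.64 mg/ml. Each well takes 3 µl. Standard denaturation is 95 °C for 5 minutes, but these membrane proteins can aggregate, so start with 70 °C for 10 minutes.

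For the first run, pool a little of several samples and test 0.1, 0.3 and 0.6 mg/ml against each antibody at 1:10, 1:50 and 1:250. That uses 18 capillaries. Fill the rest with the ladder and, for each antibody, a no-primary control, a positive lysate such as primary endothelial cells, and a 95 °C comparison. Expect claudin-5 around 20 to 25 kDa and occludin around 60 to 65 kDa, although apparent sizes can differ from gels. Some claudins can persist as oligomers in SDS, so if the main claudin-5 peak is much higher, check whether it falls with knockdown before quantifying or dismissing it.

Then choose a near-saturating antibody dilution and a lysate concentration in the linear range. Your 24 samples plus ladder fill a plate exactly, so to include controls, split them across plates with balanced groups and the same pooled reference on each.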